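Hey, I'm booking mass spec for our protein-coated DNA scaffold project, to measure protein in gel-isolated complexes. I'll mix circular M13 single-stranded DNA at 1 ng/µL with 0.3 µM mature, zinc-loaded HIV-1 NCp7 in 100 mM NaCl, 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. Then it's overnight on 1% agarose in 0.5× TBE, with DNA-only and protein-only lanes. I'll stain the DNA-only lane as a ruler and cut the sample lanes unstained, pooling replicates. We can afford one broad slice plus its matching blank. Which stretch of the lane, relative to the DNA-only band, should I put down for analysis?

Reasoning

The usual choice would be above the free DNA, since bound protein adds bulk and cancels negative charge. That works well for short, stiff duplexes whose shape barely changes on binding. M13 single strand is a large, floppy circle, however, and its mobility in agarose depends strongly on how much space it occupies. NCp7 is a small, basic protein that compacts single-stranded nucleic acids, so the shift could go either way.

Your DNA is about 3 µM in nucleotides, giving one protein per ten nucleotides. With a footprint of roughly six or seven, that is substantial but incomplete coverage, enough for compaction while leaving the complex net negative. A tighter particle passes through the pores more easily, and that can outweigh the lost charge.

Could it all aggregate in the well instead? NCp7 certainly can do that, but dilute DNA, subsaturating protein and only 1 mM magnesium make individually compacted circles seem more likely. Dissociation overnight could reduce your yield, although the low ionic strength of the running buffer favours binding. The EDTA might remove some zinc, but much of the electrostatic binding should survive. Free NCp7 should head toward the cathode, so I expect little background in the lane, and your protein-only blank covers that.

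On balance I expect the complexes to run level with or ahead of naked M13, so a slice taken only above it risks missing them. I'm moderately confident about the direction and less so about the distance. Put down the stretch from the trailing edge of the DNA-only band forward, toward the anode, to about one and a half times that band's migration distance, with the same stretch of the protein-only lane as the blank. Since you get one shot, stain one spare complex lane alongside the ruler to confirm the limits before cutting.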